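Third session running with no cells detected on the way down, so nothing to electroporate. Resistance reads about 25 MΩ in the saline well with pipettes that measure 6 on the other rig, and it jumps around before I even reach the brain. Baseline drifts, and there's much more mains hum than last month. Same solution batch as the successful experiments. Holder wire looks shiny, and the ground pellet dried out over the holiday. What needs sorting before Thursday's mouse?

Sort out both silver chloride electrodes first. A shiny wire has lost its chloride, and together with a dried pellet that could explain the high resistance, drift and hum, which would mask cell contact.

1. Clean the holder wire with fine abrasive and ethanol, then leave it in household bleach for 15 to 30 minutes until evenly dark. Rinse well and make sure it reaches the pipette solution.
2. Replace the pellet. Soaking it overnight in saline may rescue it, but a freshly chlorided silver wire is a good substitute. Keep its solder joint dry.
3. Wash salt out of the holder, dry it, replace cracked seals and check the ground lead for continuity while wiggling it.
4. Test a fresh, bubble-free pipette in saline. You want about 6 MΩ, with no jumps and no more than a millivolt or two of drift over ten minutes. Gently touching Sylgard should give a clear, reversible resistance rise.
5. If it still reads high, connect a model cell or 10 MΩ resistor. A wrong reading implicates the headstage, cable or gain settings. A correct one points to the holder or electrodes, so swap those individually from the good rig.

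Chase any remaining hum last, by checking grounds and unplugging nearby equipment. Do the saline test by Wednesday, and if it fails, use the other rig or postpone the mouse. During surgery, keep the reference submerged.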